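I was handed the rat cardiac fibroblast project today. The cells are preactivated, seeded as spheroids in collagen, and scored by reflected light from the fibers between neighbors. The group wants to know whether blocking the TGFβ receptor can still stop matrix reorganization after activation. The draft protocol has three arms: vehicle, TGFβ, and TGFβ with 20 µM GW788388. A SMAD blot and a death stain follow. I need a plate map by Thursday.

If that third arm remodels, I won't know why. In skin fibroblasts, GW788388 and LY2109761 suppress remodeling at low micromolar doses, then lose the effect above roughly 10 µM without toxicity. High LY2109761 actually induces remodeling through MEK–ERK with SMAD still off. My blot and stain could pass while I wrongly blamed persistent activation.

So I need a curve of remodeling itself. I'll use 0, 0.25, 0.74, 2.2, 6.7 and 20 µM, all in 0.2% DMSO. Half the wells get TGFβ 90 minutes later and half get none. If the drug alone beats vehicle, it is a stimulus.

Provided TGFβ clearly raises the signal, I'll compute inhibition as (TGFβ − combination)/(TGFβ − vehicle) and look for a rebound before fitting anything. I'll add phospho-ERK and total ERK to the blot, then pick the lowest nontoxic dose that shuts off SMAD and reduces remodeling without raising ERK activity.

I can't assume rat heart cells behave alike, or that GW788388 shares the ERK mechanism. Those wells and blots will be my check.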